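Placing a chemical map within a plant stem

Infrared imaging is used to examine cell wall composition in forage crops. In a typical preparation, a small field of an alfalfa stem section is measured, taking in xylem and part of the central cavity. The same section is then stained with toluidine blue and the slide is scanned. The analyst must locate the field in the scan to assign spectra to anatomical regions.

The matching score must favor empty space lying on empty space. Ordinary mutual information (MI) does not, even with a separate background class. Xylem falling consistently on glass raises MI, so positions along the stem's outline may outrank the correct one. Restricted mutual information (RMI) softly penalizes such pairings while allowing any correspondence among tissues.

1. Assign label 0 to background in each image. Threshold integrated absorbance before scattering correction. In the scan, subtract the glass color in optical density and select near-white pixels.
2. Equalize pixel sizes and cluster the remainder by k-means, starting with eight spectral and ten color classes.
3. For every placement, calculate MI over all labels, the fraction b that is background in both images, and the fraction m that is background in one only.
4. Select the highest RMI = MI + m·log(1−α) + b·log(1 + αm/b), starting at α = 0.25. Keep one logarithm base and omit the last term if b = 0.

Support for this procedure comes from colon, lung, and bladder, so verify it on stems. Vessel outlines should overlap, m should be small, and modest changes in α or class counts should leave the location unchanged.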